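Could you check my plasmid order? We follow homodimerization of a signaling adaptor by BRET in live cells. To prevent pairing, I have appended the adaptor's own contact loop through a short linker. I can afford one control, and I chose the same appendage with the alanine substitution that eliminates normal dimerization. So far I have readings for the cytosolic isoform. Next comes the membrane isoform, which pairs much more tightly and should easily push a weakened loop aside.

Order a scrambled loop instead. The alanine change normally damages both subunits, but your appended copy meets an undamaged surface at high local concentration and may block it fully. The membrane isoform may also hold that loop harder, just as it holds its partner harder.

Keep the linker and composition, and shuffle the contact residues out of position. Compare untailed, native-loop and scrambled constructs at matched expression and donor-to-acceptor ratio in each isoform. Only the native loop should lower BRET. Verify this directly, because the precedent is a single protein.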